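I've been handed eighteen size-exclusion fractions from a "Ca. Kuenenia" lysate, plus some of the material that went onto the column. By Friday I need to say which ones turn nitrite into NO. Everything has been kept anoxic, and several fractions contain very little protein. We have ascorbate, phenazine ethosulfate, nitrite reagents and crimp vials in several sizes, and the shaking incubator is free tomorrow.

The weak fractions are the ones I could miss, so incubation deserves the most thought. NO probably inhibits the reaction, which argues for the big vials. It would also seem to argue for shaking, but shaking has been seen to lower activity in this assay. That evidence is thin, with no known cause or size. Still, what would I gain? My liquid will be about a millimeter deep, and NO should leave it within minutes anyway. I'll set the incubator to zero rpm. To change my mind, I'd need shaken replicates of the load to beat standing ones, each against their own blanks.

First I'll make anoxic reaction mix to give 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. I mustn't chase signal with lower pH or more than 2 mM ascorbate, since nitrite could then disappear without enzyme.

Each 0.3 mL reaction gets 50 µL of fraction, while the load goes in at 20–40 µg protein per mL. I'll start with 0.5 mM nitrite and seal each in a 20 mL vial. Controls lacking protein, ascorbate or mediator should be essentially inactive.

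Then they stand in the dark at 30 °C, and I sample at the start and hourly for four hours. Even crude extract at 20 µg/mL should use only around 50 µM an hour, so a quick endpoint would tell me little. If depletion is too faint or curves off, I'll adjust loading and time.

Blank-corrected µM/s divided by mg/mL gives nkat/mg, and I expect roughly 0.7 for crude material. I'll also total the activity across the fractions against what was loaded, expecting to lose about a third or more.

Finally, I'll repeat the peak with ¹⁵N-nitrite under helium for GC-MS. Nitrite consumed should match NO + 2 × N₂O + 2 × N₂ in moles, counting dissolved gas by Henry's law, with negligible ammonium. With artificial donors, I can only call the peak's proteins candidates.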